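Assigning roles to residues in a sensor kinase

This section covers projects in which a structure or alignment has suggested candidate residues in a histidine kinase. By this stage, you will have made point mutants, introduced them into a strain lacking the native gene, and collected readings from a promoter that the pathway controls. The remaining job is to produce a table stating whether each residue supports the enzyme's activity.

It is customary to write "unimportant" beside any mutant with wild-type output, but this misses real defects because a fraction of normal kinase activity can drive the whole response. That entry requires a direct autophosphorylation measurement.

1. Compare mutants with wild type and empty vector in conditions that favor kinase activity. Blot the failures to rule out absent receptor.
2. Keep apparently normal mutants open and purify them first. This matters most, because blots measure abundance and replicates only sharpen a reading that may already be at its limit.
3. Prepare the other variants, wild type and an alanine substitution of the phosphoaccepting histidine. The last reveals nonspecific labeling.
4. For kinases with a built-in receiver, replace its accepting aspartate with alanine throughout, reference included. Otherwise, onward transfer confounds the measurement.
5. Choose sampling times from the linear part of a wild-type time course, because a plateau can conceal slowness too.
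6. React equal protein amounts with [γ-32P]ATP, resolve by SDS-PAGE, and measure label by autoradiography and loading by Coomassie. Perform at least three repeats to estimate uncertainty.
7. Calculate activity as mutant slope divided by wild-type slope, using background-subtracted label per protein against time.
8. Place the cutoff outside the spread of wild-type preparations so that batch differences are not scored as defects. Fifty percent is a sensible but arbitrary choice. Confidence intervals spanning it stay unresolved.
9. Tabulate both results. Low activity means important, with "masked in vivo" added if the reporter was normal. Two normal results mean unimportant under these conditions. A failed reporter with normal activity calls for phosphotransfer, phosphatase and localization tests.
10. Run weak variants through size-exclusion chromatography to detect aggregation. No labeling despite function in cells suggests a damaged preparation or an insensitive assay.

Without biochemistry, record normal mutants as controlling the reporter, with kinase contribution unknown. Reducing expression might uncover defects, but this is unproven, so check it with known weak variants first.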